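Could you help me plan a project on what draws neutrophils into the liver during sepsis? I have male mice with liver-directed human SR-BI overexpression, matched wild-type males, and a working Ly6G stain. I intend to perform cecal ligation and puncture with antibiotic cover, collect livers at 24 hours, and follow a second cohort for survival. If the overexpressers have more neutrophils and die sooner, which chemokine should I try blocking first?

Hold off on choosing one, because your comparison may include a hormone deficit. Such males have almost no adrenal lipid and a weakened corticosterone response to sepsis, despite negligible adrenal transgene expression. Compare serum corticosterone between genotypes at your 24-hour harvest, matching time of day. Then pilot glucocorticoid plus mineralocorticoid against vehicle in both genotypes, recording neutrophils and survival. Judge each against its own vehicle group, since steroids could narrow the gap by hurting wild-types. Pick your chemokine with those four groups in hand.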